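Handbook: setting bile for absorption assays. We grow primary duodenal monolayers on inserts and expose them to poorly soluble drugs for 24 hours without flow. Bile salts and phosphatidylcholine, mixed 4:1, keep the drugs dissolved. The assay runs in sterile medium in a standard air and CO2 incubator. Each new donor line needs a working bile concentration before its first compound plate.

A hasty pass based on brightfield could count dead monolayers as healthy.

1. Test bile alone at 0, 2, 4 and 8 mM. This can mislead in hypoxic co-cultures, where bile and commensals offset each other's damage, but our assay is sterile and aerobic.
2. Measure live/dead staining and Lucifer Yellow permeability at 24 hours, because these reveal hidden injury.
3. Reject doses worse than bile-free wells beyond replicate variation, since that damage will carry into the assay.
4. Use the passing dose nearest 4 mM, which approximates fasting.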